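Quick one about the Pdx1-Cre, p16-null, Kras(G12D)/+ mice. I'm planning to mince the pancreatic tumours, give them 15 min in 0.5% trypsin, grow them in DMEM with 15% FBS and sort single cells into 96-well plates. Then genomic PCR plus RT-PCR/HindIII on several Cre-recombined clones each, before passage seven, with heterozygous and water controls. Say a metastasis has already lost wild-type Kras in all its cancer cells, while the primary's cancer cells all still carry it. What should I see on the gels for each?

The two assays distinguish the alleles in different ways. In the usual LSL-Kras(G12D) design, Cre leaves one loxP site behind, so the recombined allele gives a genomic product roughly 40 bp longer than wild type. The mutant transcript also carries an engineered HindIII site, so its RT-PCR product is cut while the wild-type product stays intact.

One concern is that primary tumour cells could lose wild-type Kras in culture and come to resemble the metastasis. Such loss can occur and may favour growth. To change the reading, however, it would have to take over most of the culture before sorting, or arise independently and dominate several clones afterwards. Starting from uniformly heterozygous cells and testing before passage seven, that is unlikely. An occasional clone might lose the allele, but its sister clones would expose it as an exception. The metastatic cells cannot regain an allele they have lost.

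Stromal cells could conversely supply a wild-type band and conceal the loss. That would matter in bulk tissue, but single-cell sorting and selection of Cre-recombined clones exclude ordinary fibroblasts and leukocytes.

The gels should therefore reflect the tumours of origin. Primary clones should show two genomic bands, wild type and the slightly larger recombined mutant, and their digested RT-PCR products should show both uncut wild-type product and mutant cleavage fragments. Metastatic clones should show only the recombined genomic band and, after complete digestion, only the cleavage fragments. A recombined heterozygous control should match the primary pattern, and the water lanes should be blank. The cut and uncut bands in heterozygous samples need not be equally bright, since heteroduplexes resist digestion and allele expression can differ.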